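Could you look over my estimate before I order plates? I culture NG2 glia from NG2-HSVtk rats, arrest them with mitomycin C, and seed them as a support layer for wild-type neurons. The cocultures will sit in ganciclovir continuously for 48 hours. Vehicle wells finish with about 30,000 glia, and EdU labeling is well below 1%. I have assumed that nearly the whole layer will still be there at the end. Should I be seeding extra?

Keep your usual seeding density. Rare division becomes a misleading guide when NG2 glia can respond to a neighbor's death by dividing. In the hippocampus of these rats, that response probably explains why continuous high-dose ventricular infusion removes almost all of them in two days. Your cells have had mitomycin C, so they cannot proliferate to fill gaps, and successive waves of killing should not develop.

1. Estimate survivors as the vehicle count × (1 − the fraction replicating DNA during exposure). Allowing 1% gives 29,700 glia per well.
2. Prepare vehicle and ganciclovir wells from one arrested batch, so that losses from mitomycin itself are matched.
3. Include arrested wild-type glia with ganciclovir to detect toxicity unrelated to HSVtk.
4. Leave EdU in spare vehicle wells for all 48 hours to confirm that the arrest holds.
5. Count viable cells positive for both NG2 and Olig2 at the end.

Outcomes with this system vary between labs, so check one plate before scaling up.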